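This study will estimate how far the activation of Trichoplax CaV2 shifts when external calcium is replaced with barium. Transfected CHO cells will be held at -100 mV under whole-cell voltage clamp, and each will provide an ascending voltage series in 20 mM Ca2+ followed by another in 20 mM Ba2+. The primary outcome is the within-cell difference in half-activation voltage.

**Eligible data.** We will analyze only series in which every test step directly follows 50 ms at -200 mV, in both ions. Otherwise, this channel's Ba2+ current declines across sweeps, depressing the late, positive points and probably exaggerating the negative shift. Rests as long as 60 s are not an adequate substitute. Tests will initially last 200 ms, cover -50 to +80 mV and be separated by 30 s.

**Quality control.** We will select cells carrying approximately 100 pA in Ca2+ and reject those whose leak grows. Because the prepulse settings are empirical, we will graph successive +10 mV responses with and without it. Analysis will proceed if it stabilizes Ba2+ amplitudes and leaves Ca2+ amplitudes unchanged. Decline in both ions, or despite the prepulse, will prompt a search for another cause.

**Estimation.** Peaks will be converted to conductance using G = I/(V - Vrev), where Vrev is the apparent reversal potential in each ion, and fitted with a Boltzmann function. We will report the mean paired midpoint difference and its 95% confidence interval.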